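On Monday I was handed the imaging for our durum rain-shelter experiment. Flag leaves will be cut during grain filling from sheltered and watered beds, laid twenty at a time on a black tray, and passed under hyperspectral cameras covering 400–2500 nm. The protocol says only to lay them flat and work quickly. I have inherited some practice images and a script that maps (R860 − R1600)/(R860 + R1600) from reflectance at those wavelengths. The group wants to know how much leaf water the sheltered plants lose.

Laying them flat leaves open which side is up, and the cameras see only that side. Would flipping a blade change my map?

I expect so. The underside should be brighter at 860 nm and darker at 1600 nm, and my script reads both as more water. At 1400 and 1900 nm, where water absorbs strongly, the top should be darker, which suggests the opposite. Flipping adds no water, so I suspect anatomy or dry matter behind the 1600 nm difference. If sheltered leaves curl and tend to land underside up, the script could hide part of their drying.

The essential change is to image every tray twice, turning each blade over in its slot. I will do that for both treatments, alternate which side goes first, and save a mean spectrum for each side of each leaf.

Next I will graph underside minus top across the spectrum, which tells me which way any candidate index should shift. Each index then gets a mixed model with side, shelter and side × shelter, plus bed and leaf as random effects. I need that interaction because the near-infrared difference may appear only in watered plants, which would defeat a fixed correction.

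For the headline number, I will fit PROSPECT to the spectra and extract equivalent water thickness. I expect it to register the shelter without a detectable side effect, but it must pass the same test, especially with camera lighting. The inherited index can stay if I compare like sides. I will use tops, since those should relate better to canopy readings, though undersides might serve yield prediction better. A 970 nm index is unlikely to help on single blades.

Finally, I will weigh some leaves before imaging, dry them, and divide the mass lost by their fresh area. The anatomical explanation is only inferred, and I want an independent check on this instrument.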